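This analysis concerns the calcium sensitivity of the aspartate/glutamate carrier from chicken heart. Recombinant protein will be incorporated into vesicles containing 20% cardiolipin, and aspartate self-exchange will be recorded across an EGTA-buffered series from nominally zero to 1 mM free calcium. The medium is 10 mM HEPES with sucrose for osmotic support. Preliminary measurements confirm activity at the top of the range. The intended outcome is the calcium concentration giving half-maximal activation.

Sucrose supplies no counter-charges, so the lowest calcium points would leave cardiolipin almost unscreened. Uptake can fail under these conditions, probably through vesicle instability, producing an activation curve for an unregulated protein. We will therefore form and wash vesicles with magnesium and maintain about 1.5 mM free Mg²⁺ at every point, recalculating the total as calcium fills the EGTA. A carrier lacking its regulatory domain will undergo the same series. We will attribute a half-maximal concentration to the sensor only if stimulation persists in magnesium and is absent from that construct.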